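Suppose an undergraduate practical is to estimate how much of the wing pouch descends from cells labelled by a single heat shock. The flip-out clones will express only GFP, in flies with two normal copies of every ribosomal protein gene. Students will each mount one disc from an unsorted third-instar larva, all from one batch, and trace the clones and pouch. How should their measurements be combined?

Each disc gives c = marked area / pouch area. If a fraction f of larvae are female, the expected class mean is fF + (1 − f)M, where F and M are mean female and male coverage. This equals M + f(F − M), so the mixture matters only when the sexes differ. They do for Minute clones, which cover less in males. These clones are neutral, and neutral coverage shows no detectable sex difference, so the second term is negligible. Pool all n discs and report the mean, with standard error SD/√n.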